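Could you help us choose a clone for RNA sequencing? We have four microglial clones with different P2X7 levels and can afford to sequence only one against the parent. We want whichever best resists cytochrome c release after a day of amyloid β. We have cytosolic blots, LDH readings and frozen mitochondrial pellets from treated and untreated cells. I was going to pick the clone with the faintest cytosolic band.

Blot those pellets before choosing. A faint cytosolic band could mark a vulnerable clone that exports cytochrome c efficiently, since P2X7 seems to govern its packaging into microvesicles.

Divide mitochondrial cytochrome c by a marker that amyloid leaves unchanged. For each clone, compute percentage loss as 100 × (1 − treated ratio/untreated ratio). Sequence the one with the smallest reproducible loss.

Because the export evidence is thin, confirm with fresh cultures, saving medium irrespective of LDH. After an 800 × g clearing spin, probe the 10,000 × g pellet for cytochrome c.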